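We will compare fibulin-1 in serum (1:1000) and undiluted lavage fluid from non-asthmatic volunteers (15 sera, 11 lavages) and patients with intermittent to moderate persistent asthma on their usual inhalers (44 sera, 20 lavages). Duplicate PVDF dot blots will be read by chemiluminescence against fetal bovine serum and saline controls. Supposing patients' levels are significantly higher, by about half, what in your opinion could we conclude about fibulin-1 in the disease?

My first thought is that the patients differ in treatment as well as diagnosis. Could inhaled corticosteroids raise fibulin-1? Steroids do alter matrix production, but fibulin-1 is an abundant circulating protein, and the modest systemic exposure from usual inhalers would have to increase that whole pool by half. That seems unlikely, especially as patients with intermittent asthma may take little or no steroid. A local effect is more plausible, although suppressing inflammation and plasma leakage would tend to shrink the lavage difference. Comparing steroid users with non-users would help, bearing in mind that treatment tracks severity.

I also wonder where the lavage protein comes from. Fluid recovery varies, and asthmatic airways leak plasma, either of which could shift a concentration by half. Albumin and urea measurements would help separate these from local production. Neither effect explains a rise in serum, though.

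Then I consider that a dot blot counts anything the antibodies bind, and bovine serum and saline cannot reveal cross-reaction with human immunoglobulin. That background would have to be both substantial and markedly higher in patients, which I would not expect in serum. A secondary-only blot and a Western blot would check it easily.

I would conclude that fibulin-1 is elevated in the serum and lavage fluid of people with asthma on usual treatment, by about half if the signals are in the linear range. The inhalers are an unlikely explanation. That makes it a candidate disease marker, without establishing that it comes from the airway, tracks severity or causes remodelling.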